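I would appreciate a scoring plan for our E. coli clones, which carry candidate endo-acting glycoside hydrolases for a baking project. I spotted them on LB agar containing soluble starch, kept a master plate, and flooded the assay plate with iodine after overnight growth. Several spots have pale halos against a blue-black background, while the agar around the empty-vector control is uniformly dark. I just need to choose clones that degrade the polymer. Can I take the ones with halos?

Pick the clones whose pale halos exceed anything around the empty-vector control, and recover them from your master plate. The usual reading is right for this assay.

Scoring only clear zones can mislead on unstained agar containing high-molecular-weight levan. That readout depends on light scattering, and partial endo-digestion can make the agar cloudier. Your plate contains starch stained with iodine. Its colour depends on chains being long enough to form the iodine complex, and cutting them weakens that colour. You therefore have no reason to add a cloudy-positive category or to analyse agar plugs before picking.

1. Photograph the plate promptly with a ruler in view, because iodine staining fades.
2. Confirm that the background is evenly stained and that each halo is centred on a culture spot. An irregular pale area elsewhere may simply have received too little iodine.
3. Record the diameters of each halo and its patch of growth, and mark the clones that differ plainly from the control.
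4. Streak those clones from the master onto selective agar to obtain single colonies. Iodine may have killed the cells on the flooded plate.
5. Repeat the starch test from single colonies under the same conditions, including the empty vector and a known amylase if you have one.
6. Freeze stocks of the repeat positives and verify their inserts by sequencing.

If you later want to rank the enzymes, measure initial reducing-sugar release in liquid under conditions relevant to your dough. Halo size also reflects growth, expression, diffusion and how much enzyme escapes the cells. For the same reason, a favoured clone without a halo may deserve a lysate assay. For your present purpose, a reproducible pale halo is enough to take a clone forward.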